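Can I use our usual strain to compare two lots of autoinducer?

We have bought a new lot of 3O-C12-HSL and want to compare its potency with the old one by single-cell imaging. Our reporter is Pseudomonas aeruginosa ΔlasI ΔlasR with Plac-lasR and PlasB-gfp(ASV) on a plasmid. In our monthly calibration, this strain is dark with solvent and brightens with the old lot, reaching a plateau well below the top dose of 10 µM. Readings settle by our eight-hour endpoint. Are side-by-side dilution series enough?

The standard approach is to titrate both lots in a double knockout and let the plasmid provide the receptor. Its weakness is that Plac-lasR sometimes supplies no detectable LasR activity in P. aeruginosa, leaving cells dark however good the compound is. With an untested combination, you would choose a ΔlasI host that retains chromosomal lasR.

Your calibration removes that concern. The double knockout itself responds to signal, which demonstrates complementation in the very strain you will use. Keep it and run the ordinary comparison.

1. Dissolve both lots at the same nominal concentration in the same solvent. Match the final solvent content in every well, including a signal-free control.

2. Split one uninduced exponential culture between the lots. Avoid reusing induced cells, because GFP(ASV) can have a half-life of about six hours in this organism.

3. Prepare log-spaced doses from about 1 nM to 10 µM, adding closely spaced points around your known midpoint. A series ending at 1 µM misses saturation in some setups, but your usual range already reaches it.

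4. Image at your established eight-hour endpoint with identical microscope settings. Record growth at each dose, since division dilutes GFP.

5. Report background-corrected intensity and the fraction of ON cells, using the solvent control to set the cutoff. Base potency on intensity, because the fraction saturates earlier.

6. Repeat with independent cultures and dilutions, fit both curves, and confirm that they share a plateau and a similar slope. The new lot's relative potency is EC50(old)/EC50(new), where EC50 is the half-maximal concentration. Compare that ratio and its confidence interval with your acceptance range.

Labs have had mixed results with these sensors, so check that the old lot reproduces your normal curve on the day. If it does, you can read a reproducible shift as a difference between the two stocks.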